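A quick look at bright spots in a worm neuron suggests that the tagged protein occupies organelles. But the fluorescent tag mNeonGreen makes spots there by itself, probably by aggregating, even when expressed from one gene copy.

Dyes can also distort how well two peptides seem to mix in fibres. Trading the dyes between them can shift the answer, probably by altering how the peptides associate, so rankings need unlabelled samples. Both measurements partly describe the thing attached.

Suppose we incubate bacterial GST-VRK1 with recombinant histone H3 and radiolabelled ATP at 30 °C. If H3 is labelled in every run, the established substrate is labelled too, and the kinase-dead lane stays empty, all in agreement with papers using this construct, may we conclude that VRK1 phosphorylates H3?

Here too, every observation includes an addition that could change its carrier's behaviour. GST corresponds to the fluorophore, and the H3 band to the misleading spot. Unlike those spots, however, the band may need tag and active kinase together, so testing GST alone won't settle it.

For unresolved reasons, this fusion preparation can give all those results while untagged VRK1 leaves H3 undetectably labelled. Before crediting the kinase:

1. Cleave half the preparation, remove GST and protease, and mock-treat the other half.
2. Assay both on both substrates, matching molarity, time and exposure in the linear range.
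3. Divide the background-corrected H3 signal by the established substrate's.
4. Report direct phosphorylation in vitro if the ratios agree, and dependence on the tagged preparation if only H3 labelling disappears.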